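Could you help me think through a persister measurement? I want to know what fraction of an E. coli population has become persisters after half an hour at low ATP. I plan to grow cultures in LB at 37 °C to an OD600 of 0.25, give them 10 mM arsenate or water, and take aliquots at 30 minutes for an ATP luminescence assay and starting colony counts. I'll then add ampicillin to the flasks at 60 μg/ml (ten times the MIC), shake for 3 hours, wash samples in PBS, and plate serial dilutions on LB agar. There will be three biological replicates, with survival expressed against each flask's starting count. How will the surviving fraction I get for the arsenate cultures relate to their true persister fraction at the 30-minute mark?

The obvious reading is that cells surviving three hours at ten times the MIC were already persisters at 30 minutes, so extra survival with arsenate measures persisters created by low ATP.

However, the arsenate is still in the flask when the ampicillin goes in. Ampicillin kills cells that are actively building wall, and 10 mM arsenate should keep ATP low and growth largely stalled throughout the challenge. Ordinary cells will therefore escape lysis, then recover once washed and plated. The water controls keep growing and get no such protection. If true persisters were 0.1% of the population, sparing just 10% of the rest would inflate your figure roughly a hundredfold, and neither replicates nor starting counts would correct that.

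Instead, wash both groups at 30 minutes, resuspend in warm, arsenate-free LB with ampicillin, and follow a kill curve to its slow second phase. Check ATP and growth recovery in a parallel flask without antibiotic.

As planned, your surviving fraction will overestimate the 30-minute persister fraction, probably greatly, because it includes tolerance maintained by continuing arsenate exposure.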